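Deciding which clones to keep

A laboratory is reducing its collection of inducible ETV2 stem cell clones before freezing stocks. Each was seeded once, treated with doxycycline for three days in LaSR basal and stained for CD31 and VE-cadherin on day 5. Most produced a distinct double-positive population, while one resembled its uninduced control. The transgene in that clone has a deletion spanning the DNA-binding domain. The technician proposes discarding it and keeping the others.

A low score deserves a second look when a functional factor is expressed under conditions that may hold conversion back. Intact ETV2 can perform far better in plain DMEM/F12 than in LaSR basal, and intact SOX17 may show little activity until the cells are sparsely replated on day 2. In such cases, one compares base media with and without replating before rejecting anything.

Here, the deletion settles the question. ETV2 must bind DNA to activate its endothelial targets, and neither a new medium nor a passage can restore the missing domain. The negative stain is what this construct should produce, and the technician is right to discard the clone.

Proceed with ordinary clone selection. Match the sequencing record to the culture, note the deletion as the reason for rejection, and remove that clone from the collection. Expand and freeze those with an intact insert, doxycycline-dependent expression and acceptable routine quality checks. The decision concerns one defective clone and implies nothing about how ETV2 ranks against other factors.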